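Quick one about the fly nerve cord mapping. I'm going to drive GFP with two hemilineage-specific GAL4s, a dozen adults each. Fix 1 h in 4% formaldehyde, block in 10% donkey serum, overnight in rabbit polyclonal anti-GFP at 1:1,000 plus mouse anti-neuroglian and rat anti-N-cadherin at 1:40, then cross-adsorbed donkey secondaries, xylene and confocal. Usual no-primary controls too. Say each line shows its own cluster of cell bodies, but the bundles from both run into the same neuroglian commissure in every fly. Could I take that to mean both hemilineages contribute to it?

Yes. If you can follow each bundle from its own cell body cluster into that commissure, both hemilineages contribute to it. Commissures commonly carry fibres from several hemilineages, and neuroglian and N-cadherin give you the landmarks to identify the same one across flies.

The polyclonal anti-GFP could in principle bind a native fly protein, which a no-primary control wouldn't reveal. But that staining would appear in the same places whichever driver you used. You have a different cluster in each line, with a bundle running continuously from it, so the signal is following the GAL4. Background would have to mimic both of those separate routes, each only in the appropriate line, which isn't plausible. Your cross-adsorbed secondaries also make it unlikely that you're seeing neuroglian labelling in the GFP channel.

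With the same result in a dozen adults per line, I'd map both to that commissure and show stacks tracing each bundle from its cluster to the midline.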